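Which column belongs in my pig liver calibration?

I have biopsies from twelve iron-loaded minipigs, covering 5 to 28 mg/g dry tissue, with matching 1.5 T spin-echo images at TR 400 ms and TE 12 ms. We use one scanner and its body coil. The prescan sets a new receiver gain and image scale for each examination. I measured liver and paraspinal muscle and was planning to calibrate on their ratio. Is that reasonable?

Yes, use the ratio. A muscle reference can be counterproductive when scanner, coil, gain and scaling are all constant, especially at short TR, because it then brings its own variability and has almost nothing to correct. Your prescan, though, resets gain and scale at every examination. Identical livers could give quite different raw numbers on different days. Muscle in the same image shares that multiplier, so division removes it.

For each scan, take means from regions of about 10 × 10 mm in liver and paraspinal muscle on one central slice, keeping off vessels and artifacts. Calculate R = liver/muscle, fit ln(iron) = a + b × R, and read off iron as exp(a + b × R). If pigs contribute several examinations, include pig as a random effect and allow the residual spread to vary with R.

Then hold out each animal and see how far, in percent, its predictions fall from biopsy. Revalidate before taking the curve to another scanner, since even ratios can differ between machines.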